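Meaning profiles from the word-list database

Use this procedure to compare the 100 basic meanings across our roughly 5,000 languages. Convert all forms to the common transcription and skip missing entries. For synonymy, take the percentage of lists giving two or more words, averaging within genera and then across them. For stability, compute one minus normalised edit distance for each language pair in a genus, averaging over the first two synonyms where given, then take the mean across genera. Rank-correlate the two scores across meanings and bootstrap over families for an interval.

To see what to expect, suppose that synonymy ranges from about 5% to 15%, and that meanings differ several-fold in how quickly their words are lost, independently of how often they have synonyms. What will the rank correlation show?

My first worry is that synonyms enter both scores. If a language lists an inherited word and an unrelated alternative, only one can match its relative's word, so averaging roughly halves that pair's similarity. Meanings with more synonyms will then look less stable even when their words are lost no faster.

How much could that do? In the unfavourable case where every second synonym is unrelated, a synonymy rate of p lowers expected similarity by a factor of about (1 − p/2) squared. That gives 0.95 at 5% and 0.86 at 15%, a difference of about a tenth between the extremes and a standard deviation of roughly 3% across meanings. Chance resemblance and synonyms shared between relatives would soften it further.

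To dominate the ranking, this penalty would have to rival the real spread in stability. With several-fold differences in loss rate, I would roughly expect that spread to be 20–30% of the mean. The penalty should therefore swap some near neighbours and contribute only around −0.1 to the correlation, about the size of chance variation among 100 meanings. Since the family bootstrap holds the meanings fixed and keeps the bias, its interval could exclude zero for such a small value without that implying a real link.

So I expect a rank correlation near zero, probably slightly negative, at roughly −0.1. Averaging will not manufacture a strong relationship over this range of synonymy, and I would run the procedure as written.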